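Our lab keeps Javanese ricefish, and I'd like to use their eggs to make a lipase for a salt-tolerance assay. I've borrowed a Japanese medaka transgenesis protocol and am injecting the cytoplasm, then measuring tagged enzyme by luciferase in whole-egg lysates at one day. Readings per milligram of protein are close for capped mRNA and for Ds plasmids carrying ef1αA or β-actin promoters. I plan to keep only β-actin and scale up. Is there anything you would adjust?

A whole-egg lysate contains protein made outside the embryo as well as inside it, so the best route for transgenesis need not give the most enzyme. In Japanese medaka, your three constructs are roughly level in cytoplasm, yet ef1αA alone climbs substantially in yolk, to about 3.5 times its cytoplasmic yield. You may be about to drop your best producer.

The evidence is slim even in that species, so retest in yours:

1. Inject each construct into cytoplasm and into yolk, using separate groups of one-cell eggs. For plasmids, start with 2–4 nL containing 10 ng/µL DNA and 100 ng/µL Ac transposase mRNA.
2. Incubate at 28°C for one day, recording survival and the fraction expressing.
3. Lyse positive eggs with their yolk, 40 per 50 µL, and measure lipase in cleared extracts against uninjected eggs.
4. Select the highest value of activity per positive egg × survival fraction × positive fraction.

If ef1αA in yolk wins, scale that up, budgeting about a quarter more eggs for its modest survival penalty.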